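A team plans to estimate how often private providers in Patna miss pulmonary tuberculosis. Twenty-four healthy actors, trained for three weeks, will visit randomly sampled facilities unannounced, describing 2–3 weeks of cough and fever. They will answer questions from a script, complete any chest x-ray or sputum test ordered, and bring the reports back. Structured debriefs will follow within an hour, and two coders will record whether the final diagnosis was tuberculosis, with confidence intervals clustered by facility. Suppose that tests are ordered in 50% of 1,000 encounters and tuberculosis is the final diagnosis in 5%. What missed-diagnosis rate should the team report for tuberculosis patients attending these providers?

Standardised patients let a team observe how providers respond to a fixed presentation. The actors can supply the history of tuberculosis, but their lungs and sputum remain those of healthy people. Any chest x-ray will almost always be normal, and any sputum test negative. Once those reports come back, the provider is looking at evidence against tuberculosis, whereas a real patient would often return with an abnormal film or a positive test.

This affects half of the encounters. A provider who suspects tuberculosis, orders the right tests and sensibly accepts the negative results is recorded as having missed it. Indeed, the 5% who diagnose tuberculosis are diagnosing it in someone who does not have it. Careful training, double coding and clustered intervals cannot repair this.

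The team should therefore report no missed-diagnosis rate for tuberculosis patients from these data, and in particular should not report 95%. It can report that 50% of encounters with a presentation suggesting tuberculosis led to testing, with its confidence interval. The untested half indicates missed opportunities to investigate at that visit, after allowing for appropriate referrals, although some real patients would be diagnosed later.

The better primary outcome is appropriate testing or referral at the first visit. Estimating actual missed diagnoses would require following real symptomatic patients who receive independent reference testing.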